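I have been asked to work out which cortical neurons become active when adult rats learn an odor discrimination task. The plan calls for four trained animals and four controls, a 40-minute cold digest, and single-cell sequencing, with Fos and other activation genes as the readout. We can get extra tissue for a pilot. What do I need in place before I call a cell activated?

Above all, I need cortex from both groups homogenized the moment it is collected. That tells me what was present before digestion. Relying on ice is insufficient: zebrafish larvae transcribe heat shock genes during cold dissociation, presumably in response to it, and rat cortex may switch on my readout genes.

For the pilot, I will run replicate bulk digests with and without 10 mM 4-thiouridine in the buffers, covered in foil. Our 40 minutes meets the 30-minute minimum, and I won't extend it at this dose. If practical, intact pieces get the same 40 minutes of label before homogenization.

Extracted RNA goes into 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes, followed by a quench with 20 to 40 mM DTT. New transcripts will then carry T-to-C changes when sequenced. I will require base quality of at least 20 and exclude positions with fewer than ten reads or over 25% mismatches, which removes false positives. For each gene, I divide T positions read as C by all unmasked T positions read.

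A gene is suspect if that rate exceeds its rate in labeled intact cortex. If I cannot get that control, I want both high labeling, such as five standard deviations over the all-gene mean, and greater abundance than in homogenate. Unlabeled Fos reassures me only when other genes carry label.

Should my markers be induced, I will label the single-cell preparation and fix it in 80% methanol at −20°C for at least 30 minutes. Next come 13 to 16 hours in 10 mM iodoacetamide at room temperature and 5 minutes in 100 mM DTT. After sequencing, I drop molecules with at least two conversions and recluster with identical settings. In warm-dissociated mouse hippocampus, this merges seemingly activated microglia with the rest. It might clean up my neurons, so I will check whether expression moves toward intact levels.

If labeling works and my markers stay at intact levels, I keep the planned digest.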